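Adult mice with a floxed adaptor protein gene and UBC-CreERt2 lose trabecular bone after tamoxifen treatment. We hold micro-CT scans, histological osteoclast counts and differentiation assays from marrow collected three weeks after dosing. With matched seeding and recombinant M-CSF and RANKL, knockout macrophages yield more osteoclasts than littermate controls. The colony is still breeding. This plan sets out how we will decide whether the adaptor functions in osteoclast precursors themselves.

The usual analysis would compare the existing cultures by genotype and call a significant difference cell autonomous. Its flaw is that every knockout culture also came from a knockout animal. Changes in that animal's stroma, cytokines or hormones can alter the responsiveness or proportions of precursors, and this may account for all of the difference. Matched seeding, defined medium and larger groups leave the confound intact.

We will therefore base the decision on deletion induced after isolation.

1. Macrophages will be prepared from floxed Cre-positive mice and Cre-negative littermates with no previous tamoxifen exposure.
2. Each preparation will be split before RANKL is added. One portion will receive vehicle and the other 300 nM 4-hydroxytamoxifen for 72 hours, adjusted if deletion or viability is poor. This split gives both portions an identical past.
3. Deletion will be measured at the target locus by genomic qPCR. Reporter activation will not suffice.
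4. Cells will receive M-CSF alone or with submaximal or saturating RANKL. Outcomes will be TRAP-positive multinucleated cells, secreted TRAP and resorbed hydroxyapatite.
5. With the mouse as the unit, we will estimate (treated − vehicle) in Cre-positive cells minus (treated − vehicle) in Cre-negative cells.
6. The 95% confidence interval will be compared, on the same scale and at the same RANKL dose, with the effect in marrow from dosed mice.

Reproduction of the increase will support an intrinsic function. An estimate near zero that excludes the earlier effect, despite efficient deletion, will favour another cell type and prompt lineage-restricted crosses. An interval covering both will be inconclusive.

A negative result will not exclude functions in earlier progenitors, dependence on signals missing from culture, or compensation by paralogues. How often carry-over occurs is unknown, so we assume neither outcome. The original cultures will be reported only as showing increased osteoclast-forming capacity.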